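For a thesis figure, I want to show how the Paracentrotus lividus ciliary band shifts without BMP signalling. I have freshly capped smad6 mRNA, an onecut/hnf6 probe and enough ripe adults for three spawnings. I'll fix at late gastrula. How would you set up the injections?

Your figure will equate an inhibitor with the loss of one signal, although that signal has a close relative. Similar targets often succumb to one reagent, and their effects get merged. TPEN, used to remove zinc, captures copper as well, so zinc can get credit for both.

Here the relative is Nodal, which represses the band ventrally. Inhibit it too, and your figure overstates BMP's reach.

Smad6 is BMP-selective below roughly 180 µg/ml, expanding onecut/hnf6 dorsally. Beyond roughly 220, Nodal targets also fail and the whole ectoderm stains. Injection volume or mRNA quality could bridge that gap, so test 120, 160, 200 and 260 on your first spawning. Add probes for msx and chordin, fixing some swimming blastulae for the latter. Make the figure at a dose that loses dorsal msx but retains ventral chordin.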